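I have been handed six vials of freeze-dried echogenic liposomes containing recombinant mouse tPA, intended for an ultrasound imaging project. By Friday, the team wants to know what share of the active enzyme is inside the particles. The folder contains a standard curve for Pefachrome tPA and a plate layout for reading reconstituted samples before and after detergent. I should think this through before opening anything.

Color appears wherever peptide meets active tPA, and in these liposomes that can include the enclosed pool. The planned subtraction would call that enzyme external, and could report zero for well-loaded vials. I need something that stays outside, so I'll use the protein inhibitor PAI-1. I'll keep the peptide readout, since plasminogen would miss enclosed enzyme.

I'll reconstitute to 3–5 µM tPA in 20 mM HEPES, 130 mM NaCl, pH 7.4, with matched free tPA alongside. Four equal-volume tubes get buffer (A), PAI-1 (B), Triton X-100 (C), or both (D). Triton goes in first at 0.5%, then active PAI-1 at a two- to fourfold molar excess over total tPA, each for five minutes at room temperature.

Next I'll dilute 40-fold, then serially, in buffer with 1 mg/mL BSA. Each well gets 100 µL of sample and 100 µL of 2 mM substrate. I'll take blank-corrected initial slopes at 405 nm, using dilutions where rate tracks concentration.

**My answer is 100 × B/A.** I mustn't discard B as a bad control when it turns yellow, because that surviving activity is what I'm measuring. I'll also report 100 × D/C as background, expecting a few percent.

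To trust B, I need free tPA almost fully inhibited, D far below B, and a plateau as I add more PAI-1. On a BSA-free SDS gel, lysis before inhibition should move extra tPA from about 63 kDa into the complex near 110 kDa.

If the team wants surface binding too, I'll pellet at 14,000 × g for 20 minutes, wash in physiological buffer, and assay every fraction. The washed pellet's PAI-1-sensitive activity is surface-bound.

Support comes from one formulation and labs disagree, so I'll compare C with A, correcting for Triton's effect on free mouse tPA. If corrected C is clearly higher, I'll use it in 100 × [1 − (A − B)/C]. Either way, I'll have shown shielding without proving a location in the lumen.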